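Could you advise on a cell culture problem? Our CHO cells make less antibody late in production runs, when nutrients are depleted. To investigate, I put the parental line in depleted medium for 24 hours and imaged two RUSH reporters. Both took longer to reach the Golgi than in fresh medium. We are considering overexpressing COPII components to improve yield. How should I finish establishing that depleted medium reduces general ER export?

Hold off on the engineering until you have measured export without biotin. Both reporters depend on its uptake and on release from streptavidin. If depleted medium slows either step, both will arrive late even when export is healthy.

First, add a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Release it with 50 µM synthetic FKBP ligand, checking that this works in your line. Prepare this ligand and the biotin in each culture's own medium.

Second, knock a SNAP-tag into the native ERGIC-53 locus to get a cargo needing no release. Film it every few seconds with inclined illumination, align new peripheral puncta at their first appearance, and compare initial intensity slopes. Treat this as a proxy, since the protein also recycles. These two additions matter most.

Third, run all three assays in fresh medium and after 2 and 24 hours of depletion. The short exposure tests whether each can detect slowing. Starved cells can regain normal transport by a day while RUSH remains delayed, but the evidence is narrow, so you need your own CHO time course.

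Fourth, measure each released cargo's Golgi intensity G about once a minute until it peaks. Use a Golgi marker, as the organelle may fragment. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), giving a half-time of ln(2)/k. Include a lag if the residuals call for it.

Fifth, begin with roughly 20 cells per condition and three independent experiments. Give each assay its own depleted-to-fresh ratio and confidence interval.

Accept a general defect only if all three slow. COPII blots and exit-site counts cannot confirm one, because both can drop while transport recovers. If only RUSH slows, report a cargo- or assay-specific effect. Two sensible but untested follow-ups are to increase biotin until the kinetics stop changing in each medium, and to try one cargo in both release systems. A delay that tracks the release system points towards an artefact.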